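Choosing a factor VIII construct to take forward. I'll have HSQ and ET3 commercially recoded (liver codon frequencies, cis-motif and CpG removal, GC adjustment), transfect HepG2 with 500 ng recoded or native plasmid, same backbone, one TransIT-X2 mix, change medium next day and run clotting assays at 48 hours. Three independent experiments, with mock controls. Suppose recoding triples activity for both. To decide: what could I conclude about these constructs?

Each recoded construct is compared with a native version encoding the same protein, in the same backbone and cells. Equal plasmid masses give essentially equal copy numbers, and mock controls account for background clotting activity. HSQ and ET3 may respond differently against a plasma calibrator, but that bias cancels within each recoded/native pair because the protein sequence is unchanged. It need not cancel when HSQ is compared directly with ET3.

Delivery is one possible difference within a pair. A shared transfection mix does not equalise DNA purity or supercoiling, so preparation quality could affect expression. To explain the result, however, it would have to favour the recoded plasmid about threefold for both proteins. That is unlikely with comparably prepared DNA.

The recoding also changes several features together. Removal of inhibitory motifs or CpGs, or altered GC content, could supply much or even all of the gain, with liver codon frequencies contributing little. This would matter for a claim that liver matching caused the improvement or made expression liver-specific. It does not affect the choice of construct, since all those changes are part of the sequence being taken forward, and the benefit is retained whichever one produces it.

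The supported conclusion is that both recoded constructs yield about three times as much secreted factor VIII activity as their native counterparts in transiently transfected HepG2 cells, most likely through greater protein output. The recoded versions should go forward, with the gain credited to the recoding as a whole. Equal fold gains do not make HSQ and ET3 equivalent, but mean that their original ranking is preserved. The choice between them should rest on their absolute activities in the same assay, with the higher one, probably the more efficiently secreted ET3, the leading candidate for testing in vivo.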